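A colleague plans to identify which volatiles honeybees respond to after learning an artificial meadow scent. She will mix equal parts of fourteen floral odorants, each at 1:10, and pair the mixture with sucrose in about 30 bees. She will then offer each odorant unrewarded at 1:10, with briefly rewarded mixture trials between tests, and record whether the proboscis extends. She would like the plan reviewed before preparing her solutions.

The thing to consider in a design like this is whether the tests could make unequally learnt odorants look alike. That happens when honeybees learn limonene, myrcene and β-pinene with one ten times as concentrated as the others. The dominant compound stands out in an initial test at 1:1000, but all three match the blend in later tests at the training dilutions.

Her mixture, however, consists of fourteen floral odorants in equal parts at 1:10. With that kind of blend, training strength already separates the odorants that draw many responses from those that draw few. An extra dilute series would add fourteen presentations per bee to uncover differences she can already see.

For the analysis, she should retain bees that respond on every mixture trial and compare each odorant with the mixture using McNemar's test. Fourteen comparisons give a threshold of 0.05/14, or about 0.0036. Any claim of unequal learning should also rest on differences among the odorants themselves. She should go ahead at 1:10 as planned.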